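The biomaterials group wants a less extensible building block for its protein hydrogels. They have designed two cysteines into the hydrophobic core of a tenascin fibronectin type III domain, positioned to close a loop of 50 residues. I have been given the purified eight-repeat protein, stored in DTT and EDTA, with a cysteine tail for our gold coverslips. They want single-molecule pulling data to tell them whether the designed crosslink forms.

I could wrongly reject a good design here. If I simply soaked it in peroxide and saw long steps, I might blame the geometry, when core cysteines can resist that treatment for days however well they are placed. A fair test includes a copper catalyst.

First the DTT and EDTA must go, since one reverses oxidation and the other captures copper. Then the protein gets a night in 0.3% H₂O₂ with 1 mM CuCl₂, split between the cold room and the bench to find out whether warming helps. In the morning, 30–60 minutes with 20 mM TCEP on ice should free the tail. I'll then gel-filter into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA, watching for aggregates and saving some for intact mass.

A closed loop should cost 50 × 0.4 = 20 nm of contour length relative to untreated protein. I am borrowing conditions established only on titin domains, and TCEP would erase this crosslink if it proves accessible. I'll therefore also examine a portion without TCEP before giving a negative verdict.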